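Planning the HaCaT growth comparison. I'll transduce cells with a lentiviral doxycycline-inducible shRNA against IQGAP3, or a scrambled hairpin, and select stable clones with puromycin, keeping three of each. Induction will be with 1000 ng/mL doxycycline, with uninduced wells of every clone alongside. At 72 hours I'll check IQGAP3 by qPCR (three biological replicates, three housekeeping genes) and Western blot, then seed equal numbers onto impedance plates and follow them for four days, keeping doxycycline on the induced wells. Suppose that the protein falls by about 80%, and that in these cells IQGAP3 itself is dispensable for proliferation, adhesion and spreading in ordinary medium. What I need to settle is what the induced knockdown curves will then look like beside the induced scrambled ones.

Impedance reflects how many cells cover the electrodes and how well they attach and spread. If IQGAP3 is dispensable for all of these, removing 80% of it gives the signal no reason to change. A difference would have to come from something else the induction does.

One candidate is silencing of IQGAP1, a relative that is abundant in keratinocytes and contributes to adhesion and growth signalling. For that to happen efficiently, the guide strand would need a nearly complete match to IQGAP1 mRNA over about 19 to 21 bases. The proteins are only roughly 60% identical, and synonymous codon differences further break up matching stretches in their transcripts. A hairpin designed against IQGAP3 will therefore normally have several mismatches to IQGAP1, and standard design screens reject close matches. Aligning the guide sequence would confirm this in minutes, but family resemblance alone gives no good reason to expect a double knockdown.

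Doxycycline at 1000 ng/mL can slow growth slightly, but both induced groups receive it for the same time, and the uninduced wells will show the size of any effect. Individual clones will differ somewhat in attachment and growth rate, so I'll compare each with its own uninduced wells and treat the three clones per hairpin as the replicates.

The induced knockdown curves should therefore overlap the induced scrambled curves within clone-to-clone scatter. Both should show the same early rise as cells attach and spread, the same slope and doubling time during growth, and a similar plateau if they reach confluence within the four days, despite the clear loss of IQGAP3 on the blot.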